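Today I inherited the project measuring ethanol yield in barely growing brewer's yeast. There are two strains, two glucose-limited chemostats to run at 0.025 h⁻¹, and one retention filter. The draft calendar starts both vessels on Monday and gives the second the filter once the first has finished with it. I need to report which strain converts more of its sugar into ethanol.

That leaves my second strain in the chemostat for extra weeks. It might look steady yet adapt differently to near-zero growth, which would confound my ranking. I will count backward from each filter date instead, allowing 280 chemostat hours, or seven volume changes, and confirm steady state before switching.

A prolonged wait can nearly double maintenance in recombinant Komagataella phaffii, but that evidence is slim and may not transfer to brewer's yeast. I will cap and match durations anyway, and test two durations in replicate before relaxing the limit.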